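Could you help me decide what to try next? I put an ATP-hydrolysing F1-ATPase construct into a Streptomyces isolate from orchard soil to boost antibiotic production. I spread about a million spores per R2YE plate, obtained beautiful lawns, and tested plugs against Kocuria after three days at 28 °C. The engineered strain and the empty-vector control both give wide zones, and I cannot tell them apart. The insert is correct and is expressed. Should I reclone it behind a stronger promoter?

Your empty-vector control already gives wide zones, and it started from a million spores. Such crowding can itself induce antibiotics, probably through starvation, leaving an ATP drain little to add. Change the inoculum before you change the promoter.

1. Dilute each stock to 10⁴ viable spores per mL and spread 100 µL, giving 10³ per plate. Use 20 mL of R2YE without added phosphate per 9 cm dish.
2. Run 10⁴ and 10⁵ spores alongside. Laboratories have had mixed results with density, so check whether it matters for your isolate.
3. Keep the plates at 28 °C and take plugs from comparably covered areas on days two, three and four. Measure dry biomass from parallel cellophane cultures, because ATP drain can increase growth.
4. Select conditions giving dependable growth and small control zones, and confirm the comparison with fresh cultures.

Also extract the mycelium and agar from your existing plates and compare them on one LC-MS instrument. Zone width grows only with the logarithm of concentration, so those lawns may already differ substantially in individual compounds.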